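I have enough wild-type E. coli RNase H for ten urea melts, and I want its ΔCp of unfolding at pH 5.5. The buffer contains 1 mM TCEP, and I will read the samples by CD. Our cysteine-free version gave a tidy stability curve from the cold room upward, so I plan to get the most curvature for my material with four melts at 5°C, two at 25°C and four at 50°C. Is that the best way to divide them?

Run duplicates at 15, 25, 35, 42 and 50°C instead, provided solubility and native baselines hold. Below 15°C, the wild type's apparent ΔG plateaus instead of falling, even with TCEP and overnight equilibration. The mechanism is unknown, but it depends on one cysteine, so your variant offers no reassurance. Your design would underestimate ΔCp by roughly a quarter, and you would see nothing wrong, because three temperatures always fit three parameters.

Equilibrate the cool samples at least overnight. If warm ones aggregate, shorten their incubation and check that midpoints at different times match within about 0.1 M.

Fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, with Ts the temperature of peak stability and ΔHs the enthalpy there. Refit without 15°C, and keep those points if they match the extrapolation within uncertainty. Leave out the thermal melting temperature, because this protein refolds poorly after heating at pH 5.5. Finally, bootstrap within temperatures, inspect the residuals, and report how ΔCp depends on the lower cutoff.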